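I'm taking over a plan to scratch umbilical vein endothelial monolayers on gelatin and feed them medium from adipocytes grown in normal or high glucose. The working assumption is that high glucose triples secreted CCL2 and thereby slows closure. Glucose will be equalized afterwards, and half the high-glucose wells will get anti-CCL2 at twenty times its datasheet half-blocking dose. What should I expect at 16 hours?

The plan blames a threefold increase, yet it would push the signal towards zero, well below anything in the normal wells. A cue that impedes cells in abundance may still be one they need in small amounts. In that case the starting point and the end point can both be poor, with the good range skipped between them.

So I can't promise recovery even if the assumption is right. If these endothelial cells use the CCL2 in normal adipocyte medium, the antibody wells could stay slow, and I'd wrongly report that CCL2 is irrelevant.

That is probably what happens in trophoblasts, where baseline CXCL8 and CCL2 seem to support migration and an excess slows it. I don't know that it carries over, so I'll build in the check and aim to take away only the increase. I'll run a twofold antibody series in the scratch assay, from well below the datasheet half-blocking dose up to the planned one, in both media with matched isotype. If the cells need their baseline, high doses should slow the normal wells, and any rescue should peak partway along the series. I'll then choose the lowest dose that approaches normal closure without holding back the controls.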